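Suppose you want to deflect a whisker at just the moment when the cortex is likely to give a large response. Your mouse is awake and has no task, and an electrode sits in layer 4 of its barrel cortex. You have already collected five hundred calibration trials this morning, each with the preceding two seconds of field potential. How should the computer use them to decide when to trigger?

Your trigger depends on its forecast, so predict responses from onset voltage and a power ratio whose band you fit. The traditional 1–5 Hz numerator comes from anesthesia. Waking states differ at higher frequencies too, so it can forfeit about a third of the predictable variance. Compute power(a–b Hz) / power(1–50 Hz), trying lower edges from 1 Hz and upper edges from 5 to at least 40 Hz. Expect winners well above 10 Hz. Choose by cross-validation, confirm on untouched trials, and trigger when the forecast is large. Extra electrodes are unlikely to help.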